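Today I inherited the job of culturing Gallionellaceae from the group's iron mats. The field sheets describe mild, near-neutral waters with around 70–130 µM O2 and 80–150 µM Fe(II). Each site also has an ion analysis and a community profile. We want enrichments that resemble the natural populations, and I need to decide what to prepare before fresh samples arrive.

My first question is where the cells will actually live. In a soft gel they would form a band with too little oxygen and iron for these sites. In liquid they will ride their oxides to the bottom, and if that bottom is all FeS, they will be nearly anoxic.

So I need a floor with two parts. I will pour a 0.5% agarose base, wait 30 minutes, then tip the tube about 45° and set a small FeS plug in 1.3% agarose to one side. The uncovered base becomes a shelf beneath 4 mL of liquid. Each site gets medium with its own Na, K, Mg, Ca, pH and alkalinity, since generic salts tend to enrich less well.

I am tempted to lower headspace oxygen to field levels, but the shelf would probably get too little. I will start with air, monitor shelf O2 and Fe(II) in cell-free tubes for a fortnight, and change plug size or liquid depth as needed.

The approach has been tried in few habitats, so I will sequence what grows and compare it with our profiles.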